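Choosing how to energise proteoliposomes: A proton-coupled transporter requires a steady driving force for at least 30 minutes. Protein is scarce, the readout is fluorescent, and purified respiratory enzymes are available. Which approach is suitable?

I would co-reconstitute the transporter with cytochrome bo3 quinol oxidase and drive it with DTT and ubiquinone Q1. Continuous pumping offsets proton leak, so the force can last for 30 minutes, provided oxygen does too.

1. Prepare 100 to 200 nm liposomes from E. coli polar lipids at 5 to 10 mg/mL.
2. Destabilise them with about 0.5% cholate, add protein to give roughly five oxidases and one or two transporters per vesicle, and remove the detergent by gel filtration. Optimise with oxidase alone first to save transporter.
3. Dilute into 20 mM HEPES, 100 mM KCl, pH 7.4, with 2 mM DTT, and start with 20 µM Q1.
4. Confirm that the force lasts, using ACMA for the pH gradient and oxonol VI for the potential. Check that DTT and Q1 do not disturb your transport reporter.
5. Include vesicles without transporter, and an uncoupled control with valinomycin plus nigericin.

Air-saturated buffer holds only about 250 µM oxygen, so use an open, stirred cuvette, or dilute the vesicles until consumption is below about 5 µM per minute.

The main catch is polarity. Oxidase pumping inwards makes the lumen acidic and positive, which suits uptake by a proton antiporter. Uptake by a symporter needs the opposite, and bo3 often inserts in mixed orientations, with Q1 reaching both, so measure the net direction in your preparation. If you need a reliably alkaline, negative interior, use cytochrome c oxidase with about 10 µM external cytochrome c, 5 mM ascorbate and 100 µM TMPD. Cytochrome c cannot cross the membrane and therefore selects the outward pumps, although it and oxidised TMPD can absorb some of your fluorescence.

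If the redox reagents spoil the readout, fall back on a potassium gradient with valinomycin, combined with a pH jump. This is good for initial rates, but the force decays and cannot be assumed steady for half an hour.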